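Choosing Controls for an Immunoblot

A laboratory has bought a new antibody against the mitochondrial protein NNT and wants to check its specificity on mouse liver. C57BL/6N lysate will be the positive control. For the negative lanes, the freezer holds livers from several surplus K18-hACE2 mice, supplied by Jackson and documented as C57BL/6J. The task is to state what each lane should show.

A full-length NNT band arises when the donor has at least one intact Nnt allele. Pure C57BL/6J lacks one, but K18-hACE2 descends partly from SJL/J, and intact copies can persist in purchased and backcrossed animals alike. A good antibody could therefore be rejected for detecting real protein. Before assigning lanes, test DNA from every liver with a PCR that distinguishes both alleles. Use only homozygous deletion samples as negatives, and expect the band in carriers. For an untyped mouse, either outcome is plausible, whatever its documents say.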